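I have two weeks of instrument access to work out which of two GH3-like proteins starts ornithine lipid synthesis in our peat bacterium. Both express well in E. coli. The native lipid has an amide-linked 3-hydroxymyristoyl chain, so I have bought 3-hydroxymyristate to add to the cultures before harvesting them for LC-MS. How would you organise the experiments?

Assay crude lysates first, because intact E. coli can conceal an active enzyme and turns fed fatty acid into acyl-CoA. Give each lysate ornithine, 5–10 mM ATP, 10 mM MgCl₂ and free fatty acid dispersed in Triton X-100. Buy palmitate too, and run it in parallel, since your hydroxy acid may give much less signal despite matching the native lipid. That preference is not established across homologues. Extract after an hour at 30°C and pH 8, and seek N-palmitoyl ornithine at [M+H]⁺ 371.327, checking against empty-vector and ATP-free reactions.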